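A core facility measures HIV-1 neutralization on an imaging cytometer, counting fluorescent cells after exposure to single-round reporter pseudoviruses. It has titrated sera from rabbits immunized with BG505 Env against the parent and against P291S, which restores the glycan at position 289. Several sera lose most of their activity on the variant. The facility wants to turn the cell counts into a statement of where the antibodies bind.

Start from what is counted. Fluorescent cells mark successful entry, and ID50 is the reciprocal dilution that halves their number. If a mutant escapes some of the antibodies, the serum tolerates less dilution. Hence:

Relative activity = 100 × mutant ID50 / parent ID50.

Escape raises a monoclonal's IC50, so its version is 100 × parent IC50 / mutant IC50. Count values under 50% as losses, using a lower threshold if replicates differ almost twofold.

This ratio falls for every antibody that the mutation disturbs. P291S disturbs both 241/289 hole antibodies and neighboring C3/V4 antibodies, the latter through the added glycan or the missing proline. Two specificities thus give one signal on any instrument, and even total escape cannot separate them.

It follows that further measurements are needed. Titrate the parent alongside separate S241N, P291S and T465N knock-ins, single deletions of glycans 339, 363 and 392, and changes at 357–360 and 396. Include known hole antibodies, which should tolerate most C3/V4 changes, and a broadly neutralizing antibody to reveal general shifts in sensitivity.

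Each specificity then predicts a pattern:

- Hole antibodies lose activity on S241N but largely tolerate C3/V4 changes. Some fusion-peptide antibodies also fail on S241N.
- Both C3/V4 and C3/465 antibodies suffer from changes at 357–360 or 396, so these losses alone mean "C3-region."
- Additional dependence on glycans 339/392, with S241N tolerated, implies guinea pig-type C3/V4, although some mouse antibodies to this region barely need those glycans.
- C3-region and T465N losses, with both other knock-ins largely tolerated, favor C3/465. How well T465N separates the two sites is unproven.

Losses on both S241N and C3/V4 mutants may reflect a mixture, so score each. P291S loss alone leaves the epitope unresolved.

The premise about P291S rests on few samples. Check your assignments by isolating monoclonals and comparing their negative-stain Fab–trimer footprints with references.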